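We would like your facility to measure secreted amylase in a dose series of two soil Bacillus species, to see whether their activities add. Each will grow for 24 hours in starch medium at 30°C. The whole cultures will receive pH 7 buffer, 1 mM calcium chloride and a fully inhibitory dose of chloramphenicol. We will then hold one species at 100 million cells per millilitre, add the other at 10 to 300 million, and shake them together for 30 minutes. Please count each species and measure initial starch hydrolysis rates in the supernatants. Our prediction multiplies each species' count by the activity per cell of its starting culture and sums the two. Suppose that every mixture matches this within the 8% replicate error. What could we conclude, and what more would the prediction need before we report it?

Let's start with what could change during those 30 minutes. The amylase was made while each species grew alone, and chloramphenicol prevents either from making more. If one species would normally induce or repress the other's amylase production, we have switched that response off. We are essentially mixing two existing enzyme stocks, with cell counts standing in for how much of each culture we added.

Could the match still hide something? Existing proteases and inhibitors remain active, and cells could bind enzyme or lyse. Any substantial net effect on activity should have spoiled the agreement, though, and opposing effects are unlikely to cancel across a thirtyfold dose range. Calcium stabilizes many amylases against proteolysis and the buffer removes pH differences, so our conclusion belongs to those conditions. Both starting cultures receive the same additions, so their direct effects are already in the reference activities.

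Leftover starch and sugars come along with whole cultures, but initial rates remove a constant background, and appreciable extra product inhibition would have appeared as a shortfall. Chains or spores could distort Bacillus counts, yet a consistent bias cancels when we multiply the count by an activity per cell obtained the same way. Growth is blocked, so it needs no correction.

We should also consider sensitivity. If the species have equal activity per cell, the lowest dose contributes 10/(100 + 10), or about 9%, of the total, barely above the 8% error. At the highest it contributes 300/(100 + 300), or 75%. The mixtures in which both contribute substantially therefore carry most of the evidence.

We can report with good confidence that the already secreted activities add, within the 8% error, over this dose range during 30 minutes at pH 7 with calcium and with translation blocked. The prediction needs no interaction term or further correction for that claim. Our wording should keep the chloramphenicol condition explicit, because whether these species alter each other's amylase production when growing together remains untested.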